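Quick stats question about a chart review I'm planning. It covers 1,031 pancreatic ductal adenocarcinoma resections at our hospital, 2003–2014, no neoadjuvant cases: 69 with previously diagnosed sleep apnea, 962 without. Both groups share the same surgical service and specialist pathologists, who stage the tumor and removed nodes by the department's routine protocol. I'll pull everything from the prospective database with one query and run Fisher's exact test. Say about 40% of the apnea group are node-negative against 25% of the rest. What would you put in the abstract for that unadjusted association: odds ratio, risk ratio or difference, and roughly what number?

You have a cohort, with patients included regardless of nodal status, so you can estimate the proportions directly and all three measures are legitimate. The choice comes down to which one readers will understand correctly.

Your figures imply about 28 of 69 node-negative patients with apnea and 240 of 962 without. The risk ratio is 0.40 divided by 0.25, or 1.6, with a rough 95% confidence interval of 1.2 to 2.2. The difference is 15 percentage points, with a rough interval of 3 to 27. The odds ratio is 40/60 divided by 25/75, or 2.0.

Software will often print that odds ratio beside Fisher's test, but node-negative disease is common here, so it sits noticeably further from one than the risk ratio does. Many readers would take it to mean twice as likely, when the proportion is 60% higher. Using Fisher's test doesn't oblige you to report it, and the p value should be around 0.01 whichever measure you choose.

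I'd give the risk ratio alongside both percentages, which makes the absolute difference obvious. With the numbers updated from your final counts, the sentence would be: "Node-negative disease was more frequent in patients with previously diagnosed sleep apnea (40% versus 25%; unadjusted risk ratio 1.6, 95% CI approximately 1.2–2.2)."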